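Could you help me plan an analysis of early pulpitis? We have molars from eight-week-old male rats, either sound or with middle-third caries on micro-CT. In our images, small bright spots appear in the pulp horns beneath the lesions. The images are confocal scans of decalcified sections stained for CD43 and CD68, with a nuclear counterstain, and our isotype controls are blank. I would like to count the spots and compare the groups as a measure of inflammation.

On T2-weighted MRI, the pulp horns of young rats are routinely bright even when they contain no inflammatory infiltrate. That is why a bright horn on such a scan cannot establish early pulpitis. Your signal comes from antibodies bound to cells in sections, however, and the water signal behind MRI brightness contributes nothing to it. Counting labeled cells is the right approach, so go ahead.

1. Keep the micro-CT categories as your groups, and code the images so that the person counting does not know the assignments.

2. Select sections at regular intervals through the horn beneath each lesion. Sample the corresponding horn at comparable levels in sound molars. Use several sections per tooth, because inflammation under moderate caries is sparse and one section can miss it.

3. Keep laser power, gain and processing identical between groups. Set the positivity threshold for each channel from your staining controls before you start counting.

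4. Outline the horn using the same anatomical boundaries in every tooth. Exclude dentin, folds and tears, and record the remaining area.

5. Count a spot as a cell only when the staining is associated with a nucleus. Tally CD43 and CD68 separately, and leave out cells lying within blood vessels.

6. For each tooth and marker, divide the total number of positive cells by the total pulp area examined, giving cells per square millimeter.

7. Compare the groups with the rat as the experimental unit. Either average the teeth within each animal and lesion category or use a model that accounts for teeth sharing an animal. Report the difference with its confidence interval.

Expect few or no positive cells in sound horns and a scattering under your lesions. An excess over the sound controls supports early pulpitis, even if it is entirely confined to the horn.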